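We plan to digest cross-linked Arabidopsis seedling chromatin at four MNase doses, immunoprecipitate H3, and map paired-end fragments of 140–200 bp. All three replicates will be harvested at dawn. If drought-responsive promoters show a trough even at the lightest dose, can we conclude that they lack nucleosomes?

Daily rhythms would be the usual worry, but your fixed harvest time covers that. I would question the entry requirement that every particle must meet. A rule modelled on typical cases loses the unusual ones and leaves a falsely tidy picture. Maize geneticists who demand a fertility-restoring mutation in every fertile descendant can discard the right gene, because some plants owe their fertility to new mutations.

Your requirement is length. In flies and yeast, even light digestion cuts fragile nucleosomes below it, so occupied promoters look empty. I suspect the same in seedlings, and a trough wouldn't settle it.

Keep the lightest digest's fragments under 140 bp and normalize them to their own total. Don't merge them with longer fragments, which would swamp them. Process each dose this way, then look for a short-fragment peak inside the trough that fades as digestion increases.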